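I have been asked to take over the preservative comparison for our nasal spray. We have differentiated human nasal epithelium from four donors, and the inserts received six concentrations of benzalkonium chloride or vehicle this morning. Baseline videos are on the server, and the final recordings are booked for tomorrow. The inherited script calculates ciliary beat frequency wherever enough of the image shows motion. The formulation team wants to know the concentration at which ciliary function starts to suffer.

This preservative disrupts membranes, so my upper concentrations may kill the cultures. Would the script notice? I can't count on it. Active area and frequency are both derived from flickering pixels, and loose material over a dead layer might supply that flicker. One number cannot vouch for the other. I need to settle survival first, or a false recovery could bend both curves upward.

Tomorrow I will save basolateral medium for lactate dehydrogenase (LDH), film, wash, read transepithelial resistance and run resazurin, all on the same inserts. Representative ones will go to histology.

For each donor and run, I will calculate viability as 100 × (sample − blank)/(vehicle − blank).

Then I need a definition of destroyed. I will require low viability plus high LDH, a collapsed barrier or cell loss in sections. There is no validated threshold, and the support for this rule is narrow and bronchial. I will start at 50%, check it against pilot nasal histology, and lock it before fitting. Resistance or LDH alone won't justify exclusion, since leaky tissue can recover. Mild stress can also raise resazurin signal, so I must read the assays together.

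Destroyed inserts stay out of both the area and frequency fits, however good their movies look. I will give them their own plot symbol and list them by concentration as cytotoxic.

Living inserts with little motion stay in the area fit, because that is the impairment we are looking for. Their frequency counts only if area clears the noise floor and I can see cilia beating. Otherwise I will enter "not quantifiable." If too few concentrations remain, the team gets the highest no-effect and lowest effect concentrations.

Last, I will plot both readouts against viability, watch any high-dose rebound, and refit with cutoffs of 30% and 70% and with everything included. I will also compare the effect concentration with those for resistance and LDH, since injured tissue can keep a normal beat.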